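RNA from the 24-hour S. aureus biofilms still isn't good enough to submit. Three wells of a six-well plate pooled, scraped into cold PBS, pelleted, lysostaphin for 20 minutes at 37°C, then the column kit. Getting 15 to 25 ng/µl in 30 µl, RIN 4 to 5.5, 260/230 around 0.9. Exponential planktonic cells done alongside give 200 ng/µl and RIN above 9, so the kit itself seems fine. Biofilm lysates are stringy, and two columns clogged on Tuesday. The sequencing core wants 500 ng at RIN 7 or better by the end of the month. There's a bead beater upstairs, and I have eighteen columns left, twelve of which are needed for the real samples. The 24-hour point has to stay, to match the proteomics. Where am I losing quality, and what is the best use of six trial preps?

You're most likely losing quality in the PBS and 37°C digestion, while RNases are active. Matrix overload would explain the clogging and contribute to the low 260/230. Older biofilms also contain some already degraded RNA.

I'd run three conditions in duplicate, saving the last pair until you have the first RINs:

- Drain three wells and scrape directly into 1 ml TRIzol. Beat with 0.1 mm zirconia beads for three 30-second bursts, icing between. Spin out debris, extract with 200 µl chloroform, mix the aqueous phase with an equal volume of 70% ethanol, and load. This is my best bet.
- Scrape into RNAprotect Bacteria, leave five minutes, pellet, then extract identically. This tests whether stabilising first helps.
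- Repeat the winner on a fresh culture, pooling six wells if yield is short.

Include DNase in every trial, add an extra ethanol-based wash and a dry spin, and quantify by Qubit, since contaminants can inflate NanoDrop readings. You can tune beating time without spending columns by precipitating with isopropanol.

If clean preps still give RIN 5 to 6, biofilm age is probably the limit. Ask the core now about accepting those for rRNA-depleted libraries, which tolerate partial degradation. Grow the real samples in time to allow one repeat.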